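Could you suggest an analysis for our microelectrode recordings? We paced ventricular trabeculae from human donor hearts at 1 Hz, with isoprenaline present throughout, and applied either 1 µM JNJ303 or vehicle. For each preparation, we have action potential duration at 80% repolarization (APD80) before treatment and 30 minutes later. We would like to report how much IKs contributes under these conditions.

The standard comparison will do. JNJ303 misleads when it barely blocks the species' own channel, as in zebrafish, where its prolongation is probably off-target. Your tissue is human, and 1 µM is well above its IC50 on human Kv7.1/KCNE1.

Calculate each preparation's percentage change as 100 × (treated APD80 − baseline APD80)/baseline APD80. Subtract the matching vehicle change to remove drift, average within donors, and give the mean across donors with a confidence interval. Report any net prolongation as the effect of IKs block at 1 Hz under adrenergic stimulation.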